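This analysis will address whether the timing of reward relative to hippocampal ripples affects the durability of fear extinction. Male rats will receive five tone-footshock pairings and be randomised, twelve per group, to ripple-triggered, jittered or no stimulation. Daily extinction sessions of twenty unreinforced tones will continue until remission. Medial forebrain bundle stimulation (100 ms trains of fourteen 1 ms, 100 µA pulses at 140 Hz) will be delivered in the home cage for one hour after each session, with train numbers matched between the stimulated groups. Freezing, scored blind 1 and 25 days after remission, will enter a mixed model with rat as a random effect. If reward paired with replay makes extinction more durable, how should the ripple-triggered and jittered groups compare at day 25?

Ripples accompany replay during quiet rest and slow-wave sleep, so triggered trains reward replay, whereas jittered trains supply the same reward out of step with it. Stimulation could also disturb sleep, but to explain a difference it would have to disturb one group substantially more. Both receive equal numbers of brief trains in the same hour, and jittering shifts timing relative to events lasting tens of milliseconds, while sleep states last minutes. Any arousal should be largely shared, with the remaining day undisturbed.

If pairing improves durability, ripple-triggered rats should freeze less than jittered rats at day 25. Both should freeze little at day 1, so greater recovery of fear in jittered rats will appear as a group-by-day interaction.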